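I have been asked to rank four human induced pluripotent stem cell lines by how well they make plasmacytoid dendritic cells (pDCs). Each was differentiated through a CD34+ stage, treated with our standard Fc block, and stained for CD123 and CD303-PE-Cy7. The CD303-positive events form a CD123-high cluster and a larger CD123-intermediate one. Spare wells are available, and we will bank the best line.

My ranking hinges on whether that larger cluster really carries CD303. In cord blood cultures, such cells can bind the reagent nonspecifically, probably through the Fc receptor CD64, despite conventional blocking. A fluorescence-minus-one control lacks the antibody, so it cannot warn me. The evidence is narrow, and I must check whether it applies to these lines.

I will split each sample six ways: unblocked, our standard block, purified human IgG, TruStain FcX, IgG plus FcX, and IgG plus monocyte blocker, since cyanine tandems can also stick. I will start with 2.5 µL per blocker in 50 µL total, titrate the IgG, wait 15 minutes at room temperature, and stain without washing.

Among live, lineage-negative, CD11c-negative cells, I will compare CD303 intensity and percent positive in each cluster. I want the condition that strips the intermediate signal while sparing CD123-high staining, most likely an IgG combination. If it does, I will rank the lines on CD123-high CD303-positive cells alone. Any persistent intermediate signal needs a CLEC4C mRNA check in sorted cells before I count it.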